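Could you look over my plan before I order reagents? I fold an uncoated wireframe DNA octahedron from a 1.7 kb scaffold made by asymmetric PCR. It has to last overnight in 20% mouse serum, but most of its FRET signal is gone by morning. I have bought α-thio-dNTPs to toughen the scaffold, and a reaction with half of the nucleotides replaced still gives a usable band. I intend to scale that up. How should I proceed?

Scale up at 20% instead. Folding fails well before PCR does, so your band cannot tell you whether the scaffold is useful. Folding is impaired around 35%, and at 50% the particles misfold and degrade readily. At 15–20%, expect about half to survive ten hours, against a quarter without modification.

For each of the four nucleotides, use 160 µM normal dNTP and 40 µM α-thio-dNTP. Pool reactions, gel-purify the strand, and anneal 20 nM scaffold with 200 nM of each staple in TAE with 12 mM MgCl₂. Check by gel and atomic force microscopy beside an unmodified control. If you see more unfolded scaffold, lower the substitution, because extra staples are unlikely to help.

Follow donor-only and donor–acceptor particles in serum, finishing with DNase. From their donor intensities, calculate E = 1 − I_DA/I_D. The intact fraction is (E − E_digested)/(E_initial − E_digested).

The optimum is approximate and may vary with shape. Compare 0, 10, 15, 20 and 35% in one serum lot, and choose by folding and survival.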